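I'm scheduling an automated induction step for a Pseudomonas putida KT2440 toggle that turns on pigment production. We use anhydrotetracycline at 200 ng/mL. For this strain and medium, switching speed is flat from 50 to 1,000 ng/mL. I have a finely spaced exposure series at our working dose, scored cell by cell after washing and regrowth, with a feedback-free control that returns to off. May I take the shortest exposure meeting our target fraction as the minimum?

Use that exposure as your minimum. A time course at one concentration overstates the shortest pulse when additional inducer would flip the cells faster, which can happen with doses borrowed from continuous induction. Your 200 ng/mL already lies well inside the range where switching speed no longer changes, so another concentration series would gain you nothing. Pick the earliest time that consistently meets your target and program the step accordingly. Record it along with the dose, the switched fraction and the interval between washing and scoring.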